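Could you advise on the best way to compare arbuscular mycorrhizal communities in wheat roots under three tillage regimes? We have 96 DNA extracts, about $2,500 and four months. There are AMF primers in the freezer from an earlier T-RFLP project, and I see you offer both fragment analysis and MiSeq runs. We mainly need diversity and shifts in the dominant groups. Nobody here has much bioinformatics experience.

I'd use MiSeq amplicon sequencing of the 18S rRNA gene, with all 96 samples on one run. T-RFLP can show community shifts, but it won't reliably tell you which groups changed, and it underestimates diversity because different fungi share fragment sizes. One run with your own PCRs may fit $2,500, but get a quote covering indexing, cleanup and basic analysis first. A shared or Nano run can reduce the cost.

- Order new primers with Illumina overhangs, since your old ones may be dye-labelled or give too long a product. WANDA with AML2 covers the region used by the MaarjAM reference database and suits 2 × 300 reads.
- Test about eight extracts first, both neat and diluted 1:10, because root extracts often inhibit PCR. Start with 25 µL reactions, 0.4 µM primers, annealing near 54 °C and 30 to 35 cycles. Wheat DNA can amplify too, so sequence this pilot if a shared run is available.
- Randomise treatments across the PCRs and include blanks and a positive control. These take you past 96 libraries, so allow for extra indexes. A few thousand AMF reads per sample is usually enough.
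- Ask for a finished table of counts by taxon, or use DADA2 in Galaxy, which needs no coding, and match sequences to MaarjAM virtual taxa. If the reads merge poorly, use the forward reads alone.
- Compare richness and Shannon diversity at equal read depth, plot family proportions, and test Bray-Curtis differences with PERMANOVA. The free program PAST handles the basics. Treat field plots as your replicates, pooling any subsamples.

Allow a month for PCRs, four to six weeks for sequencing and the remainder for analysis.

T-RFLP is the better choice if the quote exceeds your budget or you only need to know whether the regimes differ. In that case, check that the old primers still work, digest with two enzymes separately, and sequence some clones to put tentative names on the main peaks.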